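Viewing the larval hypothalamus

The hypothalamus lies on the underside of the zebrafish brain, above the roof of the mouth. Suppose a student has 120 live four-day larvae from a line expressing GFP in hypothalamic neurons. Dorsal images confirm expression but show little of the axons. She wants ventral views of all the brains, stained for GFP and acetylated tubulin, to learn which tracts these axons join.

Dissecting that many paraformaldehyde-fixed larvae would take around ten hours. She should instead anesthetize them and fix for several hours in 2% trichloroacetic acid in PBST (phosphate-buffered saline, PBS, plus 1% Triton X-100). Washed larvae are rocked in 1 mg/mL collagenase in PBS for 10–20 minutes, then rinsed in PBST as soon as they start disintegrating. Gentle swirling in a dish breaks up the bodies and leaves whole brains. Both her targets stain well with antibodies afterward, although some other antigens and bright-field detail survive poorly.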